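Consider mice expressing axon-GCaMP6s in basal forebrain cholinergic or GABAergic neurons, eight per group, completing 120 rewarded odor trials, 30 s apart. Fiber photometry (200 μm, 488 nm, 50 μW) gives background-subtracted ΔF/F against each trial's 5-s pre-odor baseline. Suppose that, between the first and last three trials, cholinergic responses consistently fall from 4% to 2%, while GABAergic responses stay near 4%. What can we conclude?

Your session lasts about an hour, so it is worth asking whether the indicator could bleach faster in one population. Bleaching, however, reduces baseline and evoked fluorescence together, and background-subtracted ΔF/F against each trial's own baseline cancels that loss. To halve the response, you would need both heavy bleaching and substantial unsubtracted background. Even if residual background made up half the starting baseline, two-thirds of the indicator signal would have to disappear, while the other group was spared. That is implausible with the same sensor and the same modest 50 μW illumination.

A rise in pre-odor cholinergic activity could also shrink ΔF/F, but baseline fluorescence would have to double to do so through the denominator alone. A smaller rise that left less room for an evoked increase would itself be a real neural change.

You can conclude that the trial-evoked cholinergic calcium response, relative to its pre-odor baseline, falls by about half over the session, while the GABAergic response is maintained. This supports a real difference between the populations. It doesn't yet tell you whether habituation, reward predictability or declining motivation drives the fall.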